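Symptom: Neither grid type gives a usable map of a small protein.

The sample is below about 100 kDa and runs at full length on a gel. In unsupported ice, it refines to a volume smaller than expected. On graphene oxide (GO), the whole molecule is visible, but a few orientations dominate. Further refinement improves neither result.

Likely cause: Most unsupported particles are partly disordered, probably by the air–water interface. Their strong classes can mask intact particles with useful orientations, so abandoning that dataset may waste the views you need.

Remedy:

1. Use separately processed GO averages to identify the vulnerable region.
2. Reload every unsupported particle, including earlier rejects.
3. **Set aside the large partial classes, raise the class count and rerun 2D classification.** Adjust and repeat until no further complete views emerge. Sorting in 3D may be less accurate.
4. Retain classes with secondary structure and that region, however small.
5. If orientations are complementary, pool both intact sets, remove duplicates and refine. Verify isotropy and helix count, tightening selection if the region weakens.

If useful particles are too few, image more thin, unsupported ice without tilt. Micrographs required equal particles needed divided by intact particles per micrograph.

Limits: This remedy is not widely validated, so check your intact fraction. If complete classes are absent or duplicate the GO views, try a small 30–35° collection. Tilting loses signal and has variable results, so confirm improvement before extending it.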